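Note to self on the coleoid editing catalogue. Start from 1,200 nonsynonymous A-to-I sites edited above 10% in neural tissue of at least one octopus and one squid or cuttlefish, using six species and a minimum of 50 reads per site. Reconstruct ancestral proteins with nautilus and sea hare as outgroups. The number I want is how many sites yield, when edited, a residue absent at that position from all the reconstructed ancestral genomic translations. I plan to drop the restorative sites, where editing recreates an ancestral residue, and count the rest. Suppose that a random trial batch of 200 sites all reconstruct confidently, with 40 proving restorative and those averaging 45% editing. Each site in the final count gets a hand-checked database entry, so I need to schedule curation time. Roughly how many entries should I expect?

The trial gives 40 restorative sites out of 200, leaving 80%, which scales to 960 of 1,200. That holds only if being nonrestorative really means yielding a residue absent from all the ancestral translations, so I need to see whether a third category could be hiding in the remainder.

A site whose edited residue appears in any reconstructed ancestor recreates an ancestral residue, and I drop it. A site whose edited residue appears in none meets my criterion. There would be a gap if I defined restoration against only the nearest ancestor, but my definition has no such restriction. Unresolved reconstructions could form a third group, yet all 200 randomly chosen sites reconstructed confidently, so these should be rare, probably no more than about 1.5% of the catalogue.

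Editing shared between octopuses and squid or cuttlefish may itself be ancient, so an ancestor could already have made the edited protein. That would matter if I were claiming that these residues had never existed in the animals. My criterion concerns genomic translations, however, and ancestral editing does not change those. Likewise, a residue encoded in one living species does not disqualify a site unless it is also reconstructed in an ancestor.

The 45% average editing describes the fraction of transcripts altered at the restorative sites. I am counting sites, each of which gets a whole entry or none, so it does not enter the estimate. The coverage and editing thresholds already define the starting 1,200 and cause no further loss. They may favour certain kinds of site, but the trial was drawn at random from that same set, so it represents the catalogue I will actually curate.

What remains is sampling error. For 80% in 200 sites drawn from 1,200, the standard error is about 2.6 percentage points, giving a 95% range of roughly 900 to 1,020 entries. I am confident that the subtraction counts what I want, and I will schedule curation for about 960 entries.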